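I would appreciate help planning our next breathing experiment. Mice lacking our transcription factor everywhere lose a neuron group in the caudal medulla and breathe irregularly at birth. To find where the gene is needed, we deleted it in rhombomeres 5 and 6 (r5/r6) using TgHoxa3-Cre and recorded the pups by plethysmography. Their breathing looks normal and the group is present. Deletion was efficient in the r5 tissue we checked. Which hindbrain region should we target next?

Most people would move on to other rhombomeres, but you have not finished testing r6. TgHoxa3-Cre spares its caudal portion, which an r5 deletion check cannot reveal. Repeat the deletion, recordings and cell counts with MafB-Cre, which covers both segments fully, and with Egr2-Cre, which targets r3 and r5. Monitor pups from delivery, since breathing could fail. Defects with MafB-Cre alone suggest a caudal r6 requirement, once you exclude late Cre expression. Evidence on these boundaries is limited, so first compare all three lines on one reporter at E11.5.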